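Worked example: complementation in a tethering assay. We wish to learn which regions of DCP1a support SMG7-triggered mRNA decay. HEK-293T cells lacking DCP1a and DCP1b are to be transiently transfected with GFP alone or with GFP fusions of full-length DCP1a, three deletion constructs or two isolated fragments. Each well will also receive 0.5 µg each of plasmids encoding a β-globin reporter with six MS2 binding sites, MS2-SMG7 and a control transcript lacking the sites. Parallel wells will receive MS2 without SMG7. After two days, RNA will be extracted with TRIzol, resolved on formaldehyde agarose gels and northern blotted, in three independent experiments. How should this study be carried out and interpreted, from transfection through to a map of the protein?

Let's start with what tethering relies on. It was established in readily transfected cells that take up several plasmids together and have working decay machinery. Our HEK-293T cells fit, apart from the deliberate loss of DCP1. Cells making reporter will mostly make the rescue protein too, and removing both paralogs leaves no endogenous DCP1 to partner a defective fragment.

Could unequal expression distort our map? A construct would have to fall below the amount needed for rescue. Plasmid expression in these cells usually exceeds endogenous levels considerably, so differences of a few fold are unlikely to decide the outcome. An anti-GFP blot will reveal the occasional absent or cleaved fusion, whose DNA dose or boundaries we can adjust.

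We also rely on losing DCP1 having a visible effect. SMG7 promotes deadenylation as well as decapping, so the protected reporter may accumulate as a shorter, deadenylated species. A northern blot of total RNA suits this well, because it retains that species and shows its size.

So we can proceed as planned. We keep total DNA constant, pair every GFP construct with MS2 and MS2-SMG7, and include parental cells as a reference. After two days we collect protein and RNA, probe for both transcripts, and quantify the reporter including any faster band. We divide reporter by control, then express each MS2-SMG7 value relative to its own MS2 partner. GFP alone should leave substantial reporter, while full-length DCP1a should restore decay towards the parental level. Between those benchmarks, an expressed deletion that fails to rescue marks a required region, one that rescues marks a dispensable region, and a rescuing fragment is sufficient. Partial rescue indicates a contribution. Aligning these results along the sequence gives us a map of the regions supporting SMG7-triggered decay at these expression levels.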